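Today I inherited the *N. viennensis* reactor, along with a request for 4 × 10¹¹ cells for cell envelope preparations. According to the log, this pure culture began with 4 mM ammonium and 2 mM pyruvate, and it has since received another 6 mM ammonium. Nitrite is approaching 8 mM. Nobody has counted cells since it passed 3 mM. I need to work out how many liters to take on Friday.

Nitrite records ammonia oxidized, whether or not cells are still dividing. Mine may have stopped, since peroxide steadily consumes pyruvate and nobody replaced it. Extrapolating to Friday could exaggerate density by roughly half.

Pyruvate should total at least half the cumulative 10 mM ammonium, so I will add 3 mM today. That proportion is only a rule of thumb, and I will count before and afterward to confirm growth. Friday's volume will be my target divided by the latest counted density, enlarged to cover centrifugation losses.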